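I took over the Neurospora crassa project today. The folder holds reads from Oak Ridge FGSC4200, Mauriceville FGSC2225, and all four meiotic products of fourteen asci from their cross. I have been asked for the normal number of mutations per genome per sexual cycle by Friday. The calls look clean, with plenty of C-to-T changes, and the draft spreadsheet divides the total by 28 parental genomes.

Dividing by 28 assumes that the parents contribute alike, and I can't assume that. Mauriceville has mutant rid and largely lacks repeat-induced point mutation (RIP). Oak Ridge won't rescue it, so those transitions could nearly all come from one side. If the true rates are around 135 and 5, the spreadsheet will give 70, which describes neither parent.

I'll check both rid sequences, then use flanking polymorphisms to give every 2:2 mutation a parent, counting it once per ascus. Any 3:1 calls go on another sheet.

I also need recovery fractions from simulated mutations for duplicates (above 65% identity over at least 100 bp), their 400 bp flanks, and the rest. Each parent's rate is then the sum of count/recovery across those classes, divided by 14.

If Oak Ridge shows clustered transitions concentrated in duplicates, I'll present its rate unhalved. Mauriceville gets its own line, as its deficiency may be only partial. I'll ask for more crosses before we call anything normal, and suggest that future duplication constructs go into a proven proficient strain.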